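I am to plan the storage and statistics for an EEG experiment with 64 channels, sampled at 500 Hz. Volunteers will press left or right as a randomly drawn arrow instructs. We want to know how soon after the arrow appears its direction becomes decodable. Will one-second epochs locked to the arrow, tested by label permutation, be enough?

I would be reading a time off an event-aligned curve, and such a score can reflect more than the process of interest. When windows are picked by what happens at their end, a sluggish signal stays separable far back from that moment. With freely timed presses, I could mistake the EEG's relaxation time for advance knowledge of the choice, and would need windows cut without reference to the press, plus a null with matching dynamics.

But my epochs run forward from a stimulus. The arrow is random, so no lingering earlier state can carry its direction. I'll store the arrow-locked epochs, decode on held-out blocks, and permute the labels, correcting across time points as usual.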